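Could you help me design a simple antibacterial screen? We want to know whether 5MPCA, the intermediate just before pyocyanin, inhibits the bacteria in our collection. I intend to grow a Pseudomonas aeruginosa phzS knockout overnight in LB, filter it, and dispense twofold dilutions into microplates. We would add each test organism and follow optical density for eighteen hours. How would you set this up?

I would change your source first. Knocking out phzS fails to give appreciable 5MPCA in overnight LB supernatant in one or more P. aeruginosa strains, so a plate full of healthy cultures might only mean that you added almost none.

Use E. coli that constitutively expresses phzA-G, phzM and the late-frameshifted phzS allele (T998). Culture it overnight in LB at 30 °C and filter it. Plasmid selection leaves antibiotic in the filtrate, so drop it for susceptible targets. Yield is reportedly lower that way, but the filtrate still inhibits.

Not every lab sees the same thing, so run your producer, knockout and parent filtrates on LC-MS, looking at m/z 239.0815. A knockout with substantial 5MPCA is usable alongside a phzM mutant control.

Concentrate your dilutions at half strength and above, since weaker ones do not inhibit. Keep the plates aerated and make sure each organism grows in empty-vector filtrate. Try 5 mM dithiothreitol, retaining it where it strengthens inhibition by the producer alone. Start the screen with the first producer batch that passes LC-MS.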